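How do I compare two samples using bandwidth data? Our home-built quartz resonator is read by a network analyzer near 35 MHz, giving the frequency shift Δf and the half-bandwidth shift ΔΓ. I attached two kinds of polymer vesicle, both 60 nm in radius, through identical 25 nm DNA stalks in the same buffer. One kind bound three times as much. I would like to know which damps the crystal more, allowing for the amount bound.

Bandwidth carries the same information as dissipation: ΔD = 2ΔΓ/f, where f is the resonance frequency. For tethered spheres, it grows roughly as coverage^0.85, whereas |Δf| grows linearly. Simply taking ΔΓ/|Δf| therefore penalizes your better binder by about 15%, and that ratio has no reachable zero-coverage value to extrapolate to.

Fit ΔD = a|Δf|^0.85 to each binding curve, zeroed just before attachment, and compare a. Larger means more damping at equal frequency shift. Verify first that both log-log slopes are near 0.85. If they differ, compare ΔΓ at identical |Δf|.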